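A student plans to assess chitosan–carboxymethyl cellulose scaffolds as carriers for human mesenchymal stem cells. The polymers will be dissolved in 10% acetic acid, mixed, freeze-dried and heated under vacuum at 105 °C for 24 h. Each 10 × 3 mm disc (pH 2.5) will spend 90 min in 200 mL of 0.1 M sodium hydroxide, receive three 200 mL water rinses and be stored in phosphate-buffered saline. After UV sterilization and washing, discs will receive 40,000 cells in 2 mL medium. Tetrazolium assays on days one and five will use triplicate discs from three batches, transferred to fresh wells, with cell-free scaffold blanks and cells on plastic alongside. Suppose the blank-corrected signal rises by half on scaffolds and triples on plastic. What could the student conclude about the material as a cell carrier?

Let's start with what the scaffold cells meet that the cells on plastic don't. One candidate is leftover acetic acid, whose toxicity we might blame on the polymers. A disc occupies about 0.24 mL, so even filled with 10% acid it holds only about 0.4 mmol. The bath supplies 20 mmol of hydroxide, a fiftyfold excess before counting acid lost under vacuum. Diffusion through 1.5 mm of wet sponge takes roughly tens of minutes, and rinsing and buffered storage follow. Acid is therefore a poor explanation for the gap.

Next, we aren't starting with equal cell numbers. Many cells delivered in 2 mL will miss the disc, and the scaffold may also retain some colored product. Do those errors cancel? Moving discs to fresh wells excludes cells growing on the well floor, and the blanks remove color produced by the material itself. Comparing each surface with its own day-one value then cancels the initial seeding difference and any constant fractional loss of dye.

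What wouldn't cancel is a change in signal per cell between days. Cells that cluster or move deeper may reduce less dye, so we could underestimate their growth. But to hide a true tripling, signal per cell would have to halve in four days relative to plastic. Some drift is plausible, though a modest seeding on a porous disc gives us little reason to expect that much.

So we can conclude that the scaffold retains viable, metabolically active cells for five days, probably with modest proliferation that is slower than on plastic. That is reasonable preliminary support for its use as a carrier, and the smaller rise is not evidence of toxicity. We should report 1.5-fold versus threefold metabolic signal, since exact cell doublings would need a DNA or cell count, and retained stem cell function would need its own assay.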